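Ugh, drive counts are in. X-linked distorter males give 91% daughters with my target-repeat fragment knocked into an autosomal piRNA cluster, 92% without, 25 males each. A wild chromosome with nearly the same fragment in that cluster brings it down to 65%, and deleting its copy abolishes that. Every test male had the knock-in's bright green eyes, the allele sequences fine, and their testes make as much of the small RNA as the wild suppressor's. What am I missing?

My best bet is the green eye marker. A strong promoter inside a piRNA cluster may change how its transcripts are made or routed, leaving small RNAs abundant but inactive. Markers needn't always interfere, so remove yours and retest.

If it has flanking loxP sites, cross to Cre, recover non-green chromosomes and cross Cre out. Otherwise, delete it by editing or rebuild without it. Confirm by PCR that the fragment remains, then compare drive and small RNAs in parental, marked and marker-free males.

If drive stays strong, the wild copy may be necessary but not sufficient, or may work differently from yours.

- A second, linked factor may be required. Put your marker-free knock-in over the wild deletion chromosome in distorter males. If daughters fall toward 65%, the two complement, and you can map the partner by recombination.
- "Nearly the same" may hide the important bases. Align both fragments and their reads to the target repeat from your actual test stock, comparing strand, length and mismatches. If the wild copy makes better-matched antisense piRNAs, rebuild with its exact sequence, orientation and position.
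- The RNA may appear in the wrong cells or too late, which whole-testis measurements would hide. Compare precursor and target by RNA FISH.

I'd start the excision now and do the alignments while it runs. Include intact wild and deletion-only controls, keeping the distorter X, the Y and the parent supplying the fragment consistent. Your 25 males per genotype is plenty for an effect this size.

If that doesn't settle it, swap the two fragments between chromosomes, leaving no marker, and see whether suppression follows the fragment or the chromosome.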